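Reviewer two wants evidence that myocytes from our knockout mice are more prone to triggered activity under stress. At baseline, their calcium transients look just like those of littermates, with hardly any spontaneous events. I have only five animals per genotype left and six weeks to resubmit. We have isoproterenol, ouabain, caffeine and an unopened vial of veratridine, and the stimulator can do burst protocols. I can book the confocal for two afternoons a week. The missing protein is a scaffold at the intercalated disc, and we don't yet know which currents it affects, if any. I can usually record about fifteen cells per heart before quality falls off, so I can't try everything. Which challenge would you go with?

I'd use isoproterenol with burst pacing followed by a pause. It is a standard test of triggered activity and assumes little about which current your scaffold affects. Ouabain and veratridine both force sodium loading and would cost you cells to titrate.

Record at 1 Hz, apply 100 nM isoproterenol for three minutes, then pace at 5 Hz for ten seconds and line scan through a thirty-second pause. Make the isoproterenol fresh and use a new dish for each exposure. Check the first few littermate cells, aiming for events in only a minority. If most wave, drop to 10 to 30 nM, and if none do, lengthen the burst. Then fix the protocol and exclude those pilot cells.

Make the proportion of cells with spontaneous, synchronous whole-cell transients your primary endpoint, since these suggest triggered beats. Score wave frequency and latency separately. Finishing with 10 mM caffeine gives you an estimate of store content without using more cells.

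Record blind, alternate genotypes and analyze with cells nested within mice. One heart per afternoon takes five weeks, so run pairs where possible to leave time for writing. If the result is negative, report it with confidence intervals, noting that isolated cells cannot reveal a defect that depends on coupling at the disc.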